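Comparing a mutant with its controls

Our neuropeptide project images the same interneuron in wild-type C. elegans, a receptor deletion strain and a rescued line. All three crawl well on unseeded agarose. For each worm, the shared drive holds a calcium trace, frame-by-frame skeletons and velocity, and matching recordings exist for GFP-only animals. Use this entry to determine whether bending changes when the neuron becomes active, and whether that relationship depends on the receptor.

1. Give every frame two bending scores, one for the crawling wave and one for turning. From the vector θ of roughly 24 signed skeleton angles, reconstruct the wave, u = a₁e₁ + a₂e₂, where a₁ = θ·e₁ and a₂ = θ·e₂. Score it as U = Σ|uᵢ|, and score turning as T = Σ|θᵢ − uᵢ|. Because these tend to change in opposite directions, a responsive wild type and an unresponsive mutant can look identical in total bending.

2. Use identical eigenworms for all strains. Obtain e₁ and e₂ as the top two principal components of pooled wild-type skeletons, with turns represented alongside travel. Otherwise, the ruler changes with the genotype.

3. Calculate Σ|θᵢ| as well. It shows what the conventional analysis would see, and U + T is no substitute for it.

4. Validate each strain, because a severe gait defect can push undulation into T. Look for around 85% or more of the variance in four components, regular waves in u with frequency tied to velocity, and greater T along tighter curves. Replay frames with extreme T to catch faulty skeletons.

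5. File reversals and pauses separately. Their own calcium signals would contaminate the forward-crawling comparison.

6. Build peak-triggered averages of U, T and the total for each worm's forward runs. Compare baseline and peak windows lasting one to two seconds, tuned to transient width. Proceed even after negative correlation, signed-angle or phase analyses, since brief amplitude changes without a set side or phase can escape all three.

7. Compare the per-worm changes between genotypes. Process time-shifted traces and GFP-only recordings identically to reveal what coincidence and movement produce.

8. Treat a rise in one score with a fall in the other as one observation, given their existing inverse relationship. It leaves open whether the neuron drives or senses the bend. Accept that both scores may be unchanged. This pattern is established for only one neuron, in food-deprived worms on agarose, so our controls must carry the claim.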